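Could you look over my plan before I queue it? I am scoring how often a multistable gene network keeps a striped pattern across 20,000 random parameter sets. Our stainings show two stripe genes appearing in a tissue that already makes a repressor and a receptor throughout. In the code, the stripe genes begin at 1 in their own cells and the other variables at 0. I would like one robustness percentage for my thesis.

Your repressor and receptor are present before the stripes appear, so they should be present when the simulation begins. Otherwise a stripe gene can spread and lock on while its repressor is still accumulating, which may shrink your percentage severalfold.

Take the equations for those early genes and their proteins in one cell, with the later regulators off. Set the derivatives to zero and find the root, separately for all 20,000 sets. Start cells at those levels, except where a stripe gene shuts the early genes off. Then add your stripes, and quote this percentage beside the original.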